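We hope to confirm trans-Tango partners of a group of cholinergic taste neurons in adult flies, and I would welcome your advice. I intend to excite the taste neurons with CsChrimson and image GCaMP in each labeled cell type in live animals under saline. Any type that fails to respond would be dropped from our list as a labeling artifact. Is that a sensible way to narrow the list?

Retest before dropping anything. Inhibition hides the LC10a-to-aDN pathway in male flies, and it may conceal some of your partners too. Soak the brain for 15 minutes in 150 µM picrotoxin plus 50 µM CGP54626, then stimulate while imaging the same dendrites with the blockers on. Try 300 µM picrotoxin as well. To exclude spontaneous activity, require light-locked signals absent from vehicle-only flies and drug-treated flies lacking retinal. Keep new responders as pathways revealed by disinhibition, and list the rest as unresolved.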